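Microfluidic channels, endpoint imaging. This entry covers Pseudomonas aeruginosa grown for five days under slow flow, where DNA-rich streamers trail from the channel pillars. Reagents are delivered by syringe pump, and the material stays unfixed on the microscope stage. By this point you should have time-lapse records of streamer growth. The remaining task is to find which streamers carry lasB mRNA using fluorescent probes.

1. Before adding probes, fill separate channels with 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I. Intact DNA hides its bound RNA, so probing directly can miss the transcript.
2. Hold for 30 minutes at 37°C with the pump stopped to spare weakened streamers, then rinse gently, hybridise and counterstain.
3. Keep the smallest concentration that reveals signal without severing fibres. Judge this against the enzyme-free channel, because doses for static cultures are unproven under flow.
4. Match that treatment in negative controls, whose darkness otherwise proves nothing.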